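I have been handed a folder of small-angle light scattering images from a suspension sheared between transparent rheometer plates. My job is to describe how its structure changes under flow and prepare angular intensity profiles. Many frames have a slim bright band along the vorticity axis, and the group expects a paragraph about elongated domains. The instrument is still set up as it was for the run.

I cannot tell from these frames who owns that band, the sample or the apparatus, and crossed polarizers would not settle it. I need empty-fixture images at matching settings and several lower-plate angles, because a single clean image vouches for only one patch of glass. If the band turns up there, I will clean, measure again, and exclude whatever artifact remains with one fixed mask before making profiles. If it never does, I will keep it and check that it returns under shear after cleaning and reloading. For now, I will write that its origin is undetermined.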